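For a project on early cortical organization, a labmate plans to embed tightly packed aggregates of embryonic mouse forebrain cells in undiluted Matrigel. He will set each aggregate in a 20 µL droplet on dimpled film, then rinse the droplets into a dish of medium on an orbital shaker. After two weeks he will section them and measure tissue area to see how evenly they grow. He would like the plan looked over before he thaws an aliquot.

**Review:** Undiluted Matrigel suits this job. These droplets must come off the film intact and survive swirling with nothing around them for support, so the standard protein concentration guidance for firm gels applies.

The cell type may bring to mind advice from transplantation. When packed embryonic forebrain cells fill a small, newly made cavity in adult mouse cortex, Matrigel diluted 1:4 with medium gives more even graft sizes than 1:2 or 1:3, and those stronger mixes often fail to meet the host all round. Even there, labs report differing outcomes, and a surgeon should verify the ratio in house. A droplet floating in a dish has no host border at which gaps could form. Diluting it that far would risk a gel that falls apart.

He should thaw the Matrigel on ice, confirm that the lot's protein concentration is suitable for embedding, and remove excess medium from each aggregate before covering it. He should then center the aggregate and let the droplet set fully at 37 °C before transfer. He can proceed at full strength.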